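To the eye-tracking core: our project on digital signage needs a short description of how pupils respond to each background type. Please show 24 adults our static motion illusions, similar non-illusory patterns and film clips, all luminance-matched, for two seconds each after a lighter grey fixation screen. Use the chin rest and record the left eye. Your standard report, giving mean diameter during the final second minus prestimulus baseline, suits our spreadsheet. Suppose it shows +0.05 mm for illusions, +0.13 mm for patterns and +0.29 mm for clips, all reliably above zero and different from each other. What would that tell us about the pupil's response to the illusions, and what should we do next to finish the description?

All three stimulus types follow a lighter screen, so each trial includes a drop in luminance, which should dilate the pupil whatever the picture shows. Matching the stimuli makes that contribution similar, but does not remove it. I therefore cannot take +0.05 mm as evidence that illusions themselves cause dilation. The chin rest limits head movement, and recording one eye is fine because the pupils move together. Gaze shifts can distort apparent diameter, particularly during clips, though they are a less obvious explanation for a difference between similar static patterns.

What bothers me more is what the three numbers have in common: each discards the first second and averages the next. The onset of a spatial pattern can trigger a transient constriction even without an increase in light, and recovery can extend well into that second window. Here it would be superimposed on slower dilation to the darker display. A mean of +0.05 mm could thus be a small steady widening, or a marked constriction followed by a climb through baseline. Those are different descriptions, and statistical reliability cannot separate them.

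The ordering has the same ambiguity. Illusions might produce less dilation than patterns, or the same dilation starting from a deeper dip. More participants would only sharpen the averages. The tracker must record samples to calculate those averages, though, so the missing information should be available without another session.

I would conclude only that the pupil averages slightly above baseline in the final second, and less so for illusions than for the other backgrounds. An earlier constriction is a substantial risk, though unproven. Next, plot the baseline-corrected traces across the full two seconds for all three conditions from the same recordings, and describe their direction, size and timing before calling the response a dilation.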